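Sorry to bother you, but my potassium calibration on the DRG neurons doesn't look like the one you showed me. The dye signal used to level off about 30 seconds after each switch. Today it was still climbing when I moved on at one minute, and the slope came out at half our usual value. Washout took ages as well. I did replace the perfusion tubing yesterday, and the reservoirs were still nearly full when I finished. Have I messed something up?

Probably nothing serious. It sounds as though the new tubing is delivering solution too slowly. Nearly full reservoirs mean little went through, which explains both the slow rise and the slow washout. Moving on before the plateau then underestimates each response and flattens the slope.

Before using more neurons, collect the outflow for a minute from each line. Compare it with your usual rate, or with about 1 to 2 mL per minute for a small chamber if you have no record. Then check these in order:

- The new tubing may have a narrower bore or be longer. Compare it with the old piece or its packaging and replace it with the same size. With gravity feed, halving the bore cuts flow about sixteenfold.
- There may be trapped air, which is common after a change. Flush each line with a syringe until no bubbles emerge, including at the manifold.
- A line may be kinked, pushed too far into a connector or badly seated in a pinch valve or pump. Reseat it and check that the clamps open fully.
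- The reservoirs may be lower than before or capped without a vent. Restore their height and let air in.

If all lines are slow, look at the tubing size and the shared section after the manifold. If only one is slow, the fault is in that line.

Once the flow is back, run a little fluorescein or food colouring through an empty chamber and time its arrival and clearance. Exchange should be complete well within your usual 30 seconds. Rinse thoroughly, then try one high potassium step on cells before the full calibration. If you cannot get matching tubing, raise the reservoirs, reduce the bath volume and hold each step until it levels off.

Don't use today's slope to convert signals to millivolts, and repeat any recordings made on that tubing where timing matters. Write the flow rate and tubing size on the rig for next time.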